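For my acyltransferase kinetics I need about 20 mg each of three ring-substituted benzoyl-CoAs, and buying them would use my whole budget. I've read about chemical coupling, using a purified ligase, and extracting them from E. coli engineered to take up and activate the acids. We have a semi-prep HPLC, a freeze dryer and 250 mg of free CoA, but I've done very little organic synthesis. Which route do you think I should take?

I'd use a purified ligase, since it needs no synthesis experience and converts CoA efficiently. Cell extraction would yield far too little.

Try His-tagged Rhodopseudomonas palustris BadA, or a hydroxybenzoate ligase for hydroxy acids, testing each acid at 100 µL by HPLC first. Then use 40 mg CoA per compound at 2 mM, with 3 mM acid, 5 mM ATP and 10 mM magnesium chloride, at pH 7.5 to 8 and 25 to 30 °C, without DTT. That leaves half your CoA for repeats.

Once the CoA is consumed, acidify to pH 4, spin, and purify on C18 with ammonium acetate at pH 4.5 and acetonitrile. Freeze-dry and store at −80 °C.

For any acid the enzyme rejects, ask a chemist to make its NHS ester, then couple that to CoA in bicarbonate buffer.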